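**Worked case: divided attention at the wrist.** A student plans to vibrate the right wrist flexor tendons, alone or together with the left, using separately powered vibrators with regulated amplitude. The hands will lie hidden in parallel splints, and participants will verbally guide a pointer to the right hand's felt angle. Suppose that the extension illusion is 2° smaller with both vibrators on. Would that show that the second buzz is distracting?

One might fear that running two vibrators weakens each, but separate supplies and regulated amplitude exclude this.

The harder problem is that the supposed distractor carries the same kind of information as the target, from a similarly oriented source. Such an input can be incorporated into the estimate itself. An estimate based partly on contrast falls as two inputs become alike, with no lapse of attention required.

Here the left flexors begin signalling stretch just as the right ones do. The student could therefore report distraction when the missing 2° reflects how hand position is computed.

The result alone cannot decide. At the elbow, a pointer judgement of one hidden arm is not independent of the other: with parallel forearms, vibrating the second biceps removes about 2–3° of illusory extension, and outward rotation largely restores it. Comparison of spindle signals is the probable cause, though whether wrists behave similarly needs checking.

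The student should repeat both conditions with the left forearm turned outward by 90°, preserving its elevation and wrist angle. Participants should also judge the vibrated left hand in each posture, to confirm that its stimulus stays equally effective. Simple distraction should survive the turn, whereas an influence that depends on alignment should fade.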